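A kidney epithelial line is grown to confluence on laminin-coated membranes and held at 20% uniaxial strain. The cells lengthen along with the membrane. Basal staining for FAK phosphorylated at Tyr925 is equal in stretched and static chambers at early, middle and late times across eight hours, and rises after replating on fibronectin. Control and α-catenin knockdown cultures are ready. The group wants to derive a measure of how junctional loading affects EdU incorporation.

The usual approach compares stretched with static cultures, and its potential flaw is that one pull loads both junctions and matrix adhesions. A simple model shows when that matters.

Let p be the static EdU-positive fraction. Suppose stretch multiplies it by J through junctions and by F through focal adhesion kinase (FAK). The stretched fraction is then p × J × F, so the stretched-to-static ratio is R = J × F.

Where stretch activates FAK, F can exceed one and cancel a J below one, even in sheets with hardly any visible focal adhesions. Isolating J then requires inhibiting FAK before and throughout stretch, including in the knockdown groups.

Here, however, FAK phosphorylation stays level during stretch. Cell lengthening shows that strain arrives, and replating shows that the stain can detect an increase. We can take F as approximately one, leaving R ≈ J. The ordinary comparison is appropriate, with no inhibitor.

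1. Grow untreated, control knockdown and α-catenin knockdown cells at confluent density for about 40 hours in normal calcium, with paired chambers for each.
2. Hold one chamber of each pair at 20% stretch for six hours, leaving its partner static.
3. Give both 10 µM EdU for two further hours without releasing the strain, then fix and count.
4. Calculate R for each pair, and compare log R between groups over at least four independent experiments.

An R below one indicates inhibition, while an R above one indicates stimulation. If α-catenin knockdown moves R toward one and control knockdown does not, the response depends on junctions, although their force has not been measured. An R near one throughout means there is no detectable effect under these conditions.

Findings on junctional load differ among laboratories and epithelia, so check the direction and its consistency in your own replicates.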